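**Products of the procedure**

Conditions applied to reveal a molecule can also remodel it, and the new forms are readily taken as evidence about the original. In electrospray analysis, a surfactant with one rhamnose can generate a weak ion matching the two-rhamnose compound, probably by capturing sugar released in the instrument. Its formula is correct, but it need not exist in the sample.

Likewise, the excess iron supplied in an oxygenase assay can turn up an isomer in place of the enzyme's fragile peroxide product, probably by triggering rearrangement. In each case, the analyst attributes to biology what the method contributed.

**Worked case**

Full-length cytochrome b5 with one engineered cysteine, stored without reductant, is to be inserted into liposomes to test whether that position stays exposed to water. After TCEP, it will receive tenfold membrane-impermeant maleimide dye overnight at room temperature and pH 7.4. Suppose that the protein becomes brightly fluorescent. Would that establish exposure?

The dye here is the probe that alters its sample, and fluorescence, like a correct mass, has more than one possible origin. Over so many hours, maleimides also react with accessible lysines. A buried cysteine could therefore be scored as exposed. Showing that the labeled protein still binds its partner would not help, as lysine-labeled b5 does so too.

A shorter reaction risks the opposite mistake unless the thiol is free, because b5 variants can form disulfide dimers that, for unexplained reasons, resist TCEP. Reduce with 10 mM DTT for 30 minutes, remove it thoroughly, and confirm by nonreducing gel that the reconstituted protein is monomeric. Label immediately with fivefold dye for two hours, alongside cysteine-free b5, which should remain nearly dark. Call the position exposed only if tandem mass spectrometry of tryptic peptides finds the dye on that cysteine.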